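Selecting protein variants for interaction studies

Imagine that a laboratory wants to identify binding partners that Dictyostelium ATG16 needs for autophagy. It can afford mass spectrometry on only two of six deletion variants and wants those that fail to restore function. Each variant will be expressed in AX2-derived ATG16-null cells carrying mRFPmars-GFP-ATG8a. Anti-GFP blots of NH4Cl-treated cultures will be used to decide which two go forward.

The shortlist is only useful if the band being measured distinguishes wild type from the null. Free GFP cannot do so here, because it is undetectable in both, and every variant would appear defective. This reporter instead yields linked RFP-GFP, which is less abundant without ATG16.

Run wild type and the uncomplemented null beside the variants, treating all identically. Two consecutive two-hour exposures to 100 mM NH4Cl are suitable. Retain 20–100 kDa, and locate the product near 54 kDa by its reaction with GFP and RFP antibodies but not anti-ATG8a. For a provisional ranking, divide its anti-GFP intensity by the combined intensity of the product and the roughly 70 kDa precursor. This index lacks validation, so disregard small differences in rank.

Although the product is probably made in autolysosomes, proteolysis elsewhere or during lysis could contribute, and live imaging is a sensible check on the finalists. Confirm that reporter levels are comparable, then advance two well-expressed variants whose RFP-GFP levels repeatedly stay close to that of the null.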